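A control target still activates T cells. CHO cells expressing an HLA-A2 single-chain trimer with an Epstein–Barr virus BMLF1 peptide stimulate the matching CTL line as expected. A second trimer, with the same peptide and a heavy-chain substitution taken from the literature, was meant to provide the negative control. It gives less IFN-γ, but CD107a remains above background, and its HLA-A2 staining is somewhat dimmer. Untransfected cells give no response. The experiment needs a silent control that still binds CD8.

The likely cause is a substitution that only weakens recognition. Check whether you used K66A. It disrupts many A2-restricted TCRs, but hotspots do not carry over reliably between peptides, and CTL are sensitive to what remains. It can also reduce surface levels despite the peptide tether, possibly through poorer peptide binding. Choosing dimmer cells would only hide the activity and worsen the density mismatch.

Replace the construct as follows.

1. Return to the wild-type BMLF1 trimer and introduce V152E, with position 1 defined as the start of the mature heavy chain. This choice matters most. V152E can abolish recognition that persists with K66A and other helix changes, and it can silence unrelated TCRs.
2. If resources permit, transiently transfect other helix mutants in parallel. Keep BMLF1 in each, since loss of recognition is invisible with a nonstimulatory peptide.
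3. Incubate with CTL for about three hours. Reject any mutant that leaves CD107a, IFN-γ or TNF above the untransfected background.
4. Retest in stable clones with high HLA-A2 expression equal to wild type. When staining with a TCR-like antibody, run an irrelevant-peptide trimer too, because high density can cause cross-reactivity.
5. Transfer the mutation to a nonstimulatory trimer and coexpress it with a low level of wild-type agonist. It should amplify the response. This effect, called coagonism, indicates retained CD8 function.

Do not switch to D227K/T228A. It disables CD8 binding, and although it can look silent alone, activation returns when nonstimulatory HLA-A2 on the same cell provides that binding.

V152E has been validated for very few specificities, so repeat these checks for each TCR and do not assume it works in other alleles. It may alter peptide conformation, and absent activation does not establish absent binding. It is also not inert on cells that display an agonist.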